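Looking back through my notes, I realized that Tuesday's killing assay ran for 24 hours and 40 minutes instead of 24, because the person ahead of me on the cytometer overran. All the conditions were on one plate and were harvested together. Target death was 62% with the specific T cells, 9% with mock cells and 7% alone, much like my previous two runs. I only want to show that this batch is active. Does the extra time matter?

No, the extra 40 minutes doesn't matter, and your batch is clearly active. It adds less than 3% to the incubation, and because everything was on one plate and harvested together, the controls had the same extra time. Death of 62% against 9% with mock cells is a wide margin, and the 7% in targets alone shows that they stayed healthy.

If you want a single figure, correcting for spontaneous death gives about 59% specific killing, compared with about 2% for mock cells. Record the actual duration in your notes and go ahead with the batch. There's no need to repeat the assay.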